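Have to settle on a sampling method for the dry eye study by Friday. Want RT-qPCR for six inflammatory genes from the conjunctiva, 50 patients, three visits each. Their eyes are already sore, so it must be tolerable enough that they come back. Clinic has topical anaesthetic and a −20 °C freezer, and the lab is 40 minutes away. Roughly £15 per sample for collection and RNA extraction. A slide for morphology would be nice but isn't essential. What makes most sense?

Go with impression cytology. It is quick, well tolerated with anaesthetic and usually gives enough RNA for six genes plus two reference genes.

Use sterile 13 mm polyethersulfone membranes with 0.2 µm pores, cut in half. Give one drop of anaesthetic, wait a minute, then press a piece onto the superior or temporal bulbar conjunctiva for five to ten seconds and peel it off. Take two from adjacent spots, keeping the eye and sites the same at each visit. Sample after tear tests, and before lissamine green if possible.

Put both straight into 350 µl of RLT buffer with reducing agent, vortex and freeze at −20 °C. Move them frozen to −80 °C weekly. Extract with a micro column kit and DNase, eluting in about 14 µl. That should just fit £15, but get a quote. For morphology, fix an extra membrane for PAS staining, ideally mixed cellulose ester, which can be cleared for mounting.

The Eyeprim device is easier to standardise across several operators but would probably break your budget. Brush cytology reaches deeper cells, but is less comfortable for repeat visits.

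Try five volunteers before recruiting, since cytokines such as IL-17A can be barely detectable. If Cts approach 35, pool both eyes or add targeted preamplification for every sample.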